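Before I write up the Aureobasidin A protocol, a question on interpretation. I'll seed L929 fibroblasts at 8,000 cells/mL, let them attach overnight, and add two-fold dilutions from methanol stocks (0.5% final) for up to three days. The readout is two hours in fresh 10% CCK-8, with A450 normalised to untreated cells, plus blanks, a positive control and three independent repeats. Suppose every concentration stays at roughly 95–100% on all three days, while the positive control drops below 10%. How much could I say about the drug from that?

My first thought is the methanol, since you normalise to untreated cells and the treated wells get both drug and solvent. At 0.5% it is roughly 120 mM, which fibroblast lines generally tolerate. More to the point, solvent toxicity would pull the signal down, and yours stays at 95–100%, so there is no loss to apportion. To hide real toxicity, methanol would have to raise the signal by just enough to cancel the drug at every dilution on all three days. With a fixed solvent level and a changing drug dose, that isn't credible.

Could the assay have missed an effect? The positive control falls below 10%, so it clearly detects killing. Reading in fresh reagent largely removes direct interference from the drug. Your seeding density is low, roughly 800 cells per well if you use 100 µL, which leaves room for several doublings, so appreciable growth inhibition should also have appeared by day three. Three independent repeats make a fluke unlikely.

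So you can say that Aureobasidin A caused no detectable cytotoxicity or growth inhibition in L929 fibroblasts, as measured by CCK-8 metabolic activity, at up to your highest concentration for 72 hours. Report the IC50 as greater than that concentration, and state the 0.5% methanol in the methods. For this cell line and dose range, it is a sound negative result.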